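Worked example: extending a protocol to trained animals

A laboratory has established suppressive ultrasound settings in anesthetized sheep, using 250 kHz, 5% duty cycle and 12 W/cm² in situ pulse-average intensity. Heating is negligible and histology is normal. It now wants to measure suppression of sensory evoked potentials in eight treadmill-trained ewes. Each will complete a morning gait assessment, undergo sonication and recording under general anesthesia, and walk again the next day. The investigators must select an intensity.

The choice depends on the animal's state while the beam is on. Sheep that are awake during exposure often shake their heads or move abruptly at intensities that pass quietly under anesthesia. Such experiments require brief individual test exposures and commonly end up at around a third of the original intensity.

In this schedule, the ewes are awake only for the gait assessments, when no ultrasound is delivered. All sonication takes place under general anesthesia, the condition in which the settings were established. The laboratory should therefore use 12 W/cm². Awake tolerance testing would add handling without informing the experiment, and a reduced dose would break continuity with the existing protocol.

The work proceeds in the ordinary way. The investigators verify acoustic output, couple and aim the transducer, and hold anesthetic depth steady, since depth itself alters evoked potentials. They record responses before, during and after sonication and express amplitude as a percentage change from baseline. A reversible decrease that does not appear in off-target or no-ultrasound runs supports suppression at the target.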